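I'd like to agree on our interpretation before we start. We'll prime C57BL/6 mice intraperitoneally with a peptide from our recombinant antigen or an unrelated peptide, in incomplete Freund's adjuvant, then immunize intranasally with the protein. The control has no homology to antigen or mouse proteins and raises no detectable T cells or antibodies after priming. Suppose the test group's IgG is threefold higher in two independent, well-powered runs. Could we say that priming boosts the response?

Most readers would first ask about chance, and two well-powered runs would largely answer them. Both runs, though, would lean on a benchmark whose innocence was judged before the main treatment began. An earlier exposure can leave effects that surface only when the system is pushed again, and a benchmark displaced in that way misleads just as reliably on repetition.

Your benchmark is the unrelated peptide, and your checks stop short of the protein doses. If those mice end up responding poorly, perfectly ordinary titers in the test group will look boosted, and you could go hunting for a mechanism in the wrong animals.

A peptide with exactly the credentials you list can lower the later antibody response about threefold, enough to explain your entire gap. Strong IgG against it can also appear by the end of immunization. Competition for immune resources might be responsible, but that hasn't been shown, and there is too little evidence to say how many control peptides behave this way.

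To earn the word "boosts", include adjuvant-only mice in each run, on the identical protein schedule. Test the last bleed against the control peptide, and put Tukey intervals on the three pairwise differences in log10 titer. If the test mice are level with adjuvant alone and the control mice lie below, write that the control suppressed. Write that priming boosts the response only if the test mice stand above both.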